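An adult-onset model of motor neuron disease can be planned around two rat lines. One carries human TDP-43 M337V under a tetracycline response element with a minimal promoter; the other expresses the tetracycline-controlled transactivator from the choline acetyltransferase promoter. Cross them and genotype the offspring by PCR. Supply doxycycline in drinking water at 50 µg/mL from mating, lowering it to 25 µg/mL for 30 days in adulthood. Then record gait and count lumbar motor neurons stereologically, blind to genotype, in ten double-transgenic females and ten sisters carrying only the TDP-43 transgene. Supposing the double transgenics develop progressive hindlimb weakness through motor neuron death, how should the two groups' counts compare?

If I imagine the counts coming out misleadingly similar despite correct genotyping, one explanation is leak from the minimal promoter. The sisters carry the TDP-43 transgene, and PCR says nothing about its expression. To erase the difference, though, leak would have to kill nearly as many motor neurons as transactivator-driven expression does, and the sisters should then be weak too. Basal expression is usually a small fraction of induced expression, so at worst I'd expect it to narrow the gap slightly.

Another route to failure is the doxycycline. This is a Tet-off system, so 25 µg/mL may still suppress expression, and full induction would normally require withdrawal after those 30 days. That matters for scheduling, and I'd time tissue collection by the weakness. But I am supposing that the double transgenics do develop disease, so failed induction cannot undo this comparison.

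Finally, I ask whether the counting could mislead in a way that blinding wouldn't reveal. Sick motor neurons can shrink or lose choline acetyltransferase staining, so a strict size cutoff or reliance on that marker could score survivors as missing. This might exaggerate the loss, but it wouldn't reverse its direction, and actual death is part of the premise. Counting Nissl-stained neurons with an optical fractionator over the same lumbar segments would limit dependence on marker expression and tissue shrinkage.

I therefore expect the double-transgenic females to have clearly fewer lumbar motor neurons than their sisters, whose counts and gait should remain essentially normal. Surviving neurons compensate by sprouting, so weakness caused by cell death generally implies a substantial deficit. My rough estimate is a third to a half or more once weakness is well established, depending on the stage at collection.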